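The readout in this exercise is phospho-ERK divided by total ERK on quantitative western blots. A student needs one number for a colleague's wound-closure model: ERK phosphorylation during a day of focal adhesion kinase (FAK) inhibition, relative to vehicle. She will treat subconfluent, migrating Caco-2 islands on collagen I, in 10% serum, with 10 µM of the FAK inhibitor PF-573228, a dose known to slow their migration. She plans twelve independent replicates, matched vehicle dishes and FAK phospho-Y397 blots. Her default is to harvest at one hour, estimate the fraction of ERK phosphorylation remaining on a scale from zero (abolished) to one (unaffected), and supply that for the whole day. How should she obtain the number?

I need a number that represents a whole day. Twelve replicates should give reasonable precision, matched vehicle covers the solvent, and phospho-Y397 will show whether FAK is inhibited. None of these tells me whether one hour is representative.

The serum keeps the cells growing, but it also drives ERK through growth factor receptors, so ERK need not follow FAK downward. If dosing involves fresh serum, the one-hour sample could also catch a feeding response. Collagen supplies integrin signals, but those depend on spreading and cell contacts, which may change as the islands slow.

What else does the inhibitor do? At 10 µM it is far above its biochemical potency for FAK, so it may affect other kinases, and slower migration does not establish that ERK falls. Even an on-target fall would relieve ERK's negative feedback on its upstream activators, allowing recovery or overshoot within hours, though labs' results vary, and some find ERK phosphorylation lowered or unchanged. Phospho-Y397 could remain suppressed throughout.

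I therefore cannot assume that the effect is constant, or even that it is a decrease. A zero-to-one scale would exclude a real increase, and an early dip could give the model the wrong direction for the day. Harvesting only at 24 hours would just move the sampling problem.

I would redistribute the effort into four independent time courses, harvesting drug and vehicle dishes at 0.5, 1, 3, 6, 12 and 24 hours, with a shared starting baseline and dosing into the existing medium. Within each experiment, she should integrate phospho-ERK/total ERK over time and divide the drug area by the vehicle area. She should then supply the geometric mean of those ratios, with its confidence interval and the underlying curve, as a fold change that is allowed to exceed one.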